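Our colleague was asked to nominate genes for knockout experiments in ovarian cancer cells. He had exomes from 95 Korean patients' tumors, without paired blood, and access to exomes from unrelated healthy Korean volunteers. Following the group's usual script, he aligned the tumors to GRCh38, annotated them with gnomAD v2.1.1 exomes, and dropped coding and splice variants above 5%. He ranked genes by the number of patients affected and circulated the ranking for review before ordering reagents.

The ranking should be redone, chiefly because of the database release. The script treats an allele with no entry as rare, yet an older resource can entirely omit an allele that most people carry. Liftover, indel calling, coverage and quality control are all plausible reasons. An omitted polymorphism recurs across patients and pushes an irrelevant gene toward the top.

1. Normalize the unfiltered variants and annotate them with current ancestry-matched frequencies. Store missing values separately from zeros.

2. Drop a variant if it exceeds 5% in any of gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or a Korean panel. Expect the exome update to matter most, with smaller gains from the other sources. A national panel alone is insufficient.

3. Pass identical calls through the old and new exome releases and compute 100 × (new removed − old removed) / old removed. Plan for something like a quarter more removals, but rely on this calculation, since evidence across ancestries, builds and quality filters is thin. Break the gain down by variant type and by whether the old entry was missing or below the cutoff.

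4. Search a further Korean resource for highly recurrent survivors and all final candidates.

5. Check for excessive removal. Examine quality flags and allele numbers, especially where a variant is common in gnomAD exomes but not in its genomes. Process the volunteers identically and compare which variants count as common. Combining databases can sacrifice real mutations, so review the removals if missing a driver would be costly.

6. For each candidate, divide the number of carriers with a variant allele fraction of 40–60% by the total number of carriers. Flag it as possibly germline if the result exceeds half. Many may be flagged even now.

He can then rank the genes again, stating that somatic status remains unconfirmed without matched normal tissue.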